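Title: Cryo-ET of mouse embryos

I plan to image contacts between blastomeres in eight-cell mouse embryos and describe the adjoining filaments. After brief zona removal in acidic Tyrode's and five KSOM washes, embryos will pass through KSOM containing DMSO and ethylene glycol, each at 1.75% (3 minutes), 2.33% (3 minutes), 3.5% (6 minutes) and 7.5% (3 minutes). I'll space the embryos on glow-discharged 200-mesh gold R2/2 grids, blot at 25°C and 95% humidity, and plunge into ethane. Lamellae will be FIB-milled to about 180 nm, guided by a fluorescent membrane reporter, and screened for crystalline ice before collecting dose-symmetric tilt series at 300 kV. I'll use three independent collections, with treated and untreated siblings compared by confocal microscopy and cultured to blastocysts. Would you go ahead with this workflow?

Heat removal is the first thing to size up. An eight-cell embryo is roughly 70 micrometres across, so heat takes around ten milliseconds to diffuse from its centre, giving cooling on the order of ten thousand degrees per second. That would be too slow for untreated cells. Here, however, we have 15% total cryoprotectant, roughly 2.4 molar, together with crowded cytoplasm, no zona and little surrounding liquid after blotting. Vitrification is plausible, and screening the lamellae will reveal where it has failed.

Does the cryoprotectant get inside in time? Water crosses these membranes within seconds to tens of seconds, while DMSO and ethylene glycol enter over roughly a minute or a few. We have fifteen minutes of graded loading, with the largest jump, about 1.3 molar, given three minutes. We should therefore expect transient shrinkage followed by substantial recovery, and any remaining dehydration would help vitrification. Contacts or filaments could still respond, but the sibling confocal comparison addresses gross rearrangement, and blastocyst culture tests lasting harm. Five washes should dilute the acid to insignificance, while seconds at 95% humidity should cause little drying.

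Then we come to geometry. A 200-mesh grid has openings roughly 90 to 100 micrometres wide, enough for one embryo, and the two-micrometre holes leave ample supporting film. Spacing the embryos avoids pooled liquid and obstructed milling. We may need to remove tens of thousands of cubic micrometres per site, which could take hours with a gallium beam, but that mainly limits throughput. A 180 nm lamella could easily miss a tiny target, whereas these contacts are fluorescent sheets many micrometres across. That thickness also suits 300 kV imaging of filaments roughly 7 to 10 nm wide.

I would go ahead as planned. The main remaining risk is a modest yield of well-vitrified lamellae from deep contacts, which your ice screen already catches before data collection. I am reasonably confident that the workflow can support the description you want.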